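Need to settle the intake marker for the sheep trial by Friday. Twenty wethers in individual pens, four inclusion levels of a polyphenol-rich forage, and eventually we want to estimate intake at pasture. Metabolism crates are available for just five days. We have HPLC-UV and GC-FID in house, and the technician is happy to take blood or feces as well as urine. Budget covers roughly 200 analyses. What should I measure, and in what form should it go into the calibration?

I'd measure fecal n-alkanes by GC-FID, with dosed C32 as the external marker. The method is established for grazing sheep and needs no total collection at pasture. Calibrate estimated against weighed test forage intake, both in g dry matter/day, using each wether's feed offered minus refusals.

The ratio of natural C33 or C31 to C32, together with the dose and feed concentrations, gives total intake. The wider alkane pattern, corrected for fecal recovery, gives the proportion of test forage. Multiply the two for your estimate. This requires the forage to differ from both the basal diet and the intended pasture, so run those plants before Friday if you can.

Allow 14 days of diet adaptation. Give about 50 mg of C32 twice daily in paper pellets, starting seven days before the crates and continuing throughout. Use all five crate days for total fecal collection, pooling 10% of each day's output per sheep to establish recoveries. Take morning and evening rectal samples too, pool them separately, and calibrate on those, since that is what you'll collect at pasture. Dry feed and feces alike, and add C34 as the internal standard before extraction.

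Both sets of pools in duplicate take 80 analyses. Allow 40 for feeds, refusals and pellets, 40 for checking time of day effects, and 40 for controls and repeats.

If the plant profiles are too similar, add long-chain alcohols, which also run by GC-FID after derivatization and help with alkane-poor legumes. Urinary hippuric acid by HPLC-UV is more relevant if your real interest is phenolic exposure, but ordinary grass produces plenty, so it may transfer poorly to pasture. Calibrate it as mg/day, and check the creatinine ratio for field spot samples. Freeze urine from the crates and record its volume regardless, so that option stays open.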